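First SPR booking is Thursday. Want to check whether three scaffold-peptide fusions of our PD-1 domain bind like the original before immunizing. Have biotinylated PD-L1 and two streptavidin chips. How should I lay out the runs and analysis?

Put PD-L1 on the chip and flow the original PD-1 and the three fusions over it. If the scaffolds multimerize, avidity will make them look tighter, so this layout tells you whether binding is retained but won't give comparable affinities.

Beforehand, run the proteins over SEC into running buffer, such as HEPES-buffered saline with 0.05% Tween 20, and express concentrations per PD-1 domain. Assuming four flow cells, leave one as the reference and capture roughly 50, 150 and 400 RU of PD-L1 on the others. Start near 0.5 micrograms per mL with short pulses, because capture is fast and irreversible, then block all four with biotin. Keep the second chip as a spare.

Run at 25 degrees and 30 microliters per minute, beginning with five buffer injections and then the original PD-1. The wild-type interaction is weak, with a KD of several micromolar, so use twofold steps from about 0.3 to 40 micromolar, with 60 seconds on and 120 seconds off. Include blanks and a repeated middle concentration. It should return to baseline without regeneration.

Run each fusion in threefold steps from about 1 nanomolar to 3 micromolar, going higher if needed and allowing ten minutes for dissociation. If it lingers, use single-cycle injections and try brief pulses of 1 M NaCl between samples before risking acid. Repeat one original PD-1 injection after each fusion to check the surface. Include scaffold alone if you have it, and a fusion preincubated with a blocking anti-PD-1 antibody or excess unbiotinylated PD-L1.

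Subtract both the reference cell and blanks. Fit the original and any monomeric fusions at steady state, treating KDs within two- to threefold as similar. For multimers, report specific binding and compare curves across densities, since slower dissociation on denser surfaces suggests avidity or rebinding. If a fusion looks monomeric on SEC, reproducibly slower dissociation than the original at equal concentration may hint at weak assembly that sizing misses. Keep it for immunization either way if it binds properly, since it may still be more immunogenic than the original.

If you need true affinities, lightly biotinylate the PD-1 constructs, capture them on the spare chip and flow monomeric, unbiotinylated PD-L1.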